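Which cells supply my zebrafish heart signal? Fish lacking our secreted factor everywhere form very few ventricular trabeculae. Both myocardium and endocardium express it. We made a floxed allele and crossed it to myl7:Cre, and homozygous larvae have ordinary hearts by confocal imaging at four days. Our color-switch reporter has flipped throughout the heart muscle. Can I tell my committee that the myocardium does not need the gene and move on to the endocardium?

Best answer: That would turn "this cross looks normal" into "this tissue can do without the gene," and you may be discarding a real phenotype. A driver can start early and still delete your allele poorly. The remaining cardiomyocytes could then secrete enough for everyone. Your color switch is a separate locus and cannot settle this.

Above all, measure the deletion. Sort cardiomyocytes while trabeculae are forming and quantify the floxed exon against an unaffected locus, or use an in situ probe confined to that exon. For a deleted allele fraction p, the share of null cells is between max(0, 2p − 1) and p. If p is 0.7, only 40–70% are null.

Next, use an independent myocardial driver, with Cre-only siblings as controls. A later or inducible line is worth trying, because it may recombine this allele better and reveal a missed defect. If deletion is partial, consider putting the floxed allele over your null, so that each cell needs only one event.

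Score what fails in the global mutant, which here means trabecular number and extent. Image on several days, emphasize ridges that form after each driver becomes active, and give the proportion of larvae affected.

Should the lines disagree, compare how thoroughly and where each deletes. A defect caused by stray endocardial deletion would say nothing certain about muscle. Do test the endocardium too, remembering that both layers could be required.

Tell your committee: "No trabeculation defect was detected in myl7:Cre; flox/flox larvae at four days. Deletion may be incomplete, so a myocardial requirement is not excluded." Use "dispensable" only after showing timely, near-complete loss, ideally with two drivers, and restrict it to what you scored. Even then, compensation is a possibility that combined deletions can test.

Reports from different labs are mixed, so let your own exon measurement decide whether this applies to your fish.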